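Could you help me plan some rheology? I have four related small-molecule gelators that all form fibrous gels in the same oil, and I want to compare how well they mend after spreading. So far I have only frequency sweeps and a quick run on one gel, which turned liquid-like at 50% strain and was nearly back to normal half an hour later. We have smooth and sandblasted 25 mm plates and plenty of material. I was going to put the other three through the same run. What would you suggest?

Take all four gels up to about 700% strain, and judge them mainly on how they recover from that. Your 50% run shows that one gel can flow and reset, but G″ can exceed G′ while much of the network probably survives. Spreading imposes strains far above 100%, and a gel that mends almost perfectly after mild yielding can lose most of its stiffness after such treatment.

1. Begin with an amplitude sweep of each gel at 1 Hz, covering 0.01% to 1000%. Pick one probe strain within all four linear regions, probably between 0.01% and 0.1%. Do not rank by crossover, because a gel that yields late can still heal badly.

2. Reload with fresh gel and wait for G′ to settle at the probe strain. Call this G′₀.

3. Shear at 100% for 3 minutes, then return to the probe strain for 30 minutes. Do the same at 200%, 300% and onward to 700%. If a gel already does poorly at 100%, add smaller strains.

4. Work out 100 × recovered G′ / G′₀ after each rest. Using the previous cycle as the denominator can make every step look acceptable while the gel steadily deteriorates.

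5. Those later steps carry damage from the earlier ones, so run new samples at 100%, at 700% and near the strain where half the modulus returned. Use three or four cycles, initially breaking for 10 minutes and recovering for 50. Keep timings and probe strain identical, and extend recovery for all if G′ has not levelled off.

6. Look for edge fracture or expelled gel after large strains. Confirm poor recovery with your sandblasted plates, since slip also distorts the reading.

7. Tabulate mild and severe recovery together, with strains and durations.

The evidence for this behaviour is thin, and 700% is no universal threshold. Your own stepped runs will show where, or whether, each gel stops mending.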